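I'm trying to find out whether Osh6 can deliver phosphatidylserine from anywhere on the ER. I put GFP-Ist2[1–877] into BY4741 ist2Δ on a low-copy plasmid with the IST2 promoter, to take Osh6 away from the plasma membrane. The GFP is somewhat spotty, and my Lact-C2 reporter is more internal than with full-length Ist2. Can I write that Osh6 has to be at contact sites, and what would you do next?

Such images can arise when Ist2's disordered tail loses an anchor and the protein apparently aggregates, so your reporter may reflect missing functional Ist2. Hold that conclusion. Labs see mixed outcomes, so check several transformants against an ER marker and add a prenylated version, which should restore localization but also tethering. To move Osh6, try grafting residues 704–761 onto a well-behaved ER protein with 23 or 40 spacer residues on the ER side. This is untested, so confirm a clean nuclear ring and recruitment above a binding-site mutant before repeating Lact-C2.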